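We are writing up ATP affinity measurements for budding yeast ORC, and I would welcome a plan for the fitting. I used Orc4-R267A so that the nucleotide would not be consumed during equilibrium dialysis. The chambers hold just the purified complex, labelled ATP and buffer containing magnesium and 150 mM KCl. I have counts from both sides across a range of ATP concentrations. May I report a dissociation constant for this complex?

Rejecting these data on seeing the mutant's name would confuse binding ATP with binding an origin. R267A misleads when you need normal ATP-stimulated DNA binding under stringent conditions, and those experiments call for wild type with ATPγS. Your chambers hold no DNA, so proceed as planned.

Confirm equilibration, convert counts to concentrations, and subtract the protein-free side from the protein side to obtain bound ATP. Fit bound = Bmax × free/(Kd + free), checking the residuals for signs of a second site. Report Kd as the ATP dissociation constant of the free mutant complex.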